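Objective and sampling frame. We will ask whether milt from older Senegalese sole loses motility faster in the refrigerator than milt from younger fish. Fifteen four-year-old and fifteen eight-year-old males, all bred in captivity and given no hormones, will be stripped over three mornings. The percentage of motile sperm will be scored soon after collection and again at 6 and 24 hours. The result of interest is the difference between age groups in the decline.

Most people would first strip into dry syringes, dilute at the bench and compare the resulting curves. In cultured sole, that wait of a few minutes lowers motility and leaves fewer samples with any movement at 6 and 24 hours than direct collection into extender. Samples already at zero cannot show a further decline, and no statistical adjustment restores that information.

Collection is therefore fixed in advance. Each 1 ml syringe will contain 200 µl of modified Leibovitz before 50 µl of milt, with any accompanying urine, is drawn into it. Age groups will alternate, and samples will be held at 4°C. The first reading will be taken within 30 minutes, activating 1 µl with 19 µl of seawater.

At each time we will report mean motility, including zeros, and the proportion of samples with any movement. Males yielding too little milt will count as missing and be replaced by spares.

The primary analysis will compare age groups on each male's change from 0 to 6 hours, adjusted for morning, using samples collected directly into extender.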